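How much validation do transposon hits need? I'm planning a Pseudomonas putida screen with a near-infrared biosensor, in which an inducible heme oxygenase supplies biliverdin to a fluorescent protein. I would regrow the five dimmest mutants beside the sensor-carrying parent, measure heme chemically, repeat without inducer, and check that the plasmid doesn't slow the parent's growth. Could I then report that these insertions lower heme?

Retesting the screening strains is the standard approach, but it leaves a heme-consuming enzyme in every sample. Even uninduced cells make it, because the promoter leaks. The ΔphuUV mutant of P. aeruginosa passes all your checks as a low-heme strain, yet exceeds wild type once the sensor is absent. Something similar could be hiding among your hits.

Make sensor-free versions of the five mutants and the parent, and give them the empty vector. Grow roughly four biological replicates alongside induced and uninduced sensor cultures, with matched medium, heme supply and harvest time. Run the same chemical assay on all of them, normalize to biomass, and compare mutant-to-parent ratios across the conditions. You needn't settle whether a reversal comes from unequal effects of heme consumption or, say, the cost of expressing the proteins, as the empty vector removes both.

The sensor is still useful for finding candidates, but each hit needs its own comparison. Run the screen, and report as heme-lowering only those insertions that stay below the parent with empty vector.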